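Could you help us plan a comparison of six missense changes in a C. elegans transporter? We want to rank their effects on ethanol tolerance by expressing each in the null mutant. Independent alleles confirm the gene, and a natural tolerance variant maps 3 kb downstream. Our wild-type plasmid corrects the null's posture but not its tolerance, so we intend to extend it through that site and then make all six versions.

Establish wild-type rescue first, using overlapping fosmids with roughly 25–40 kb on each side of the transporter. Mapping cannot reveal distant elements that the strains share, so your extended plasmid may still fail, making all six changes look inactive.

Co-inject about 10 ng/µL of each fosmid with a marker. Compare tolerance against single-fosmid, plasmid and marker-only controls, using at least three lines each. Those distances reflect only one locus, so trim both ends once rescue works. Then build your substitutions into a span that still restores tolerance.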